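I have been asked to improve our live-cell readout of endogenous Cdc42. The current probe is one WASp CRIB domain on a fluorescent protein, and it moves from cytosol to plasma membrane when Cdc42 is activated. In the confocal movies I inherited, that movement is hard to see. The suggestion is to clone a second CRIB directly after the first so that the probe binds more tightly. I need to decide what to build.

The probe has to start in the cytosol, and extra avidity can spoil that. Two adjacent WASp CRIBs sit on the plasma membrane before stimulation, even with a weak promoter, which probably leaves less room for a response. The evidence is qualitative and covers one construct in HeLa cells, so I will check the baseline myself.

I will build a CRIB–fluorescent protein–CRIB sandwich and a single CRIB on dimericTomato, keeping our current probe for reference. Both formats partly prevent prelocalization and relocate better than one domain.

First I will image unstimulated cells alongside free fluorescent protein and drop any design with a strong rim. Then, in dim cells, I will recruit the ITSN1 catalytic region to the membrane with rapamycin and record for five minutes. Cytosolic depletion is 100 × (1 − after/before), using background-corrected intensities. I expect roughly 30% from the dimer, twice the single domain's response.

Finally, I will confirm a rising membrane-to-cytosol ratio, exclude shape changes with a membrane marker, and test specificity with Rac and Rho activators.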